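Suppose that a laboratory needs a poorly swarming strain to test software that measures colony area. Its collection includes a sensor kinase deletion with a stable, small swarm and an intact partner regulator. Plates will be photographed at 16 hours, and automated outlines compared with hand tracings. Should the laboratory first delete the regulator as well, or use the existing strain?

The strain carries an incomplete module, and the residue of a module can itself produce a defect. Thus a partly shortened RNA may misfold, probably through leftover strands, although a deeper cut folds correctly. Here the regulator, deprived of its kinase, may be what restricts swarming, and cells lacking both might spread normally. Anyone claiming that swarming requires the system would need to test that.

This laboratory, however, is asking whether software and hand tracings agree. A small colony has the same area whatever made it small, so interference by the regulator cannot change the answer. A second deletion would cost time and might abolish the useful phenotype.

Use the existing strain. Inoculate it and the wild type on the same batch of agar, photograph them under identical lighting, and compare automated with traced areas across the range of colony sizes.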